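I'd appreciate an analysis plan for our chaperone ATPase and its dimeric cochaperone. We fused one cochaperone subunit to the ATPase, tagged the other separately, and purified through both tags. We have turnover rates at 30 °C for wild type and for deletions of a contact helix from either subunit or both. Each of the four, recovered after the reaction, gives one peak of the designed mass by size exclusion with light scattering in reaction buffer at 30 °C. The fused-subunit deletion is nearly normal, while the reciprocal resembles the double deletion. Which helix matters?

You can compare these rates directly. A normal rate misleads when a deletion loosens the assembly and lets the unfused subunit escape to form wild-type dimers, which may stimulate the ATPase from solution. Your mass measurements cover every construct after the reaction and under its conditions, and they show neither free dimers nor larger assemblies.

1. Express all rates per mole of complex, using the same background subtraction throughout.
2. For each single deletion, calculate the retained helix-dependent activity as (mutant − double deletion)/(wild type − double deletion). Subtracting the double deletion removes turnover that needs neither helix.
3. Estimate uncertainty from your replicates, including the error in both reference rates.
4. Present the fractions beside the mass traces so that readers can see what was assayed.

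From your description, the fused-subunit deletion should come out near one and the reciprocal near zero. Report that the unfused subunit's helix supplies the stimulation, and that the fused subunit's helix is dispensable for turnover in this assay.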